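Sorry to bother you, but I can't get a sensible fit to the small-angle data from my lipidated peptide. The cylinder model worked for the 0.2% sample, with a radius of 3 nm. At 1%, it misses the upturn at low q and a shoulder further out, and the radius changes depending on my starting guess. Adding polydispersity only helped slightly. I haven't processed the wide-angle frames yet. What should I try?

Most likely the fibrils are interacting or bundling at 1%, so an isolated-cylinder model no longer applies and polydispersity can't rescue it. Divide both subtracted curves by concentration and overlay them. If they match at high q, the cross-section is probably unchanged.

1. If they match, fix the radius at 3 nm and fit only the high-q region. Then add a power law for the upturn and a broad peak or structure factor for the shoulder. Its position gives a rough spacing of 2π/q.
2. If they differ at high q, suspect ribbons or a mixture. A low-q slope near −2 suggests flat objects, so try an elliptical cylinder or bilayer model.
3. If the shoulder is also faintly present at 0.2%, try a core-shell cylinder, since lipid and peptide have different contrasts. Fit both curves together, with the core radius limited by the lipid length.

Before refitting, check the buffer subtraction and look for streaks in the 2D image, since bubbles and alignment distort low q. Process the wide-angle frames too: a 4.7 Å peak indicates β-sheets, while one near 4.2 Å suggests ordered lipid chains.

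If it's still ambiguous, run 0.5% and then 1% with 20 to 50 mM salt. A shoulder caused by charge repulsion should move with concentration and weaken with salt. Cryo-TEM is the fallback for settling the shape.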